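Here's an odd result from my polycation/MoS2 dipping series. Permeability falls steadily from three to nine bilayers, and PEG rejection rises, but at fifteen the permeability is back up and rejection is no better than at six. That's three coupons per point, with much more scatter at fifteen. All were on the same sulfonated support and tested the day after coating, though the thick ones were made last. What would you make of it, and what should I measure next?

My best bet is that the fifteen-bilayer films have defects. Higher permeability, lower rejection and more scatter together suggest leaks, though thickness is confounded with coating order. I'd consider these causes, likeliest first:

1. The thick films lifted or cracked. On sulfonated polysulfone they can start peeling beyond roughly twelve bilayers, and never-dried films can detach in water. If yours stayed wet, try 10 minutes at 60 °C before storage, which probably improves contact with the support but may not save fifteen. Avoid drying fully, which collapses support pores. Match the ionic strength of baths and rinses, and raise pressure gently.
2. The baths had deteriorated. MoS2 depletes, oxidises and flocculates with carried-over polycation, giving loose, patchy layers. Rinse more thoroughly and replace the dispersion every few bilayers.
3. The seal damaged the thicker coating. Look for scuffing at the O-ring, and try a flat gasket.

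Start with the coupons you have, looking for pale patches or floating brown film. Filter a large anionic dye such as Congo red and look for stained lines, spots or a ring at the seal. Check whether the leakiest coupons also reject least, and try a PEG that nine bilayers reject almost completely, since its passage indicates leaks. Use SEM last, with a nine-bilayer control, because full drying creates cracks of its own.

The deciding experiment is to make nine and fifteen bilayers side by side in fresh baths, three coupons each, adding twelve if you can. If fifteen now performs well, blame the baths. If it fails again despite gentle handling and brief drying, you have probably reached a thickness limit, and I'd settle on nine.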